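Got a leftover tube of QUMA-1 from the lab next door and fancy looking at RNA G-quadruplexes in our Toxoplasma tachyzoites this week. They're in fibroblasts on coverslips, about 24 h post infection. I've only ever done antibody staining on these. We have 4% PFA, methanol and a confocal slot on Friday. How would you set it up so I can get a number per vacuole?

I'd fix with PFA and measure mean QUMA-1 intensity within the parasites, averaged per vacuole. The host cytoplasm will stain too, so you need an independent parasite outline. Treat Friday as a pilot, since I wouldn't assume the dye is validated in Toxoplasma.

Fix in 4% PFA for 15 minutes and keep in PBS at 4°C if needed. Skip methanol, which preserves morphology and retains RNA less reliably. Permeabilise with 0.2% Triton X-100 for 10 minutes, then stain for GAP45 or SAG1 with an Alexa 488 secondary. Use RNase-free buffers and RNase-free BSA rather than serum, which can degrade your target. Add QUMA-1 last, at 1 µM for 20 to 30 minutes in the dark with DAPI, trying 0.5 and 2 µM if you have spare coverslips. Rinse briefly, mount in aqueous medium and image that day. If the antibody steps kill the signal, omit them and outline parasites using transmitted light and DAPI.

Include a coverslip without QUMA-1 and one treated with RNase A (100 µg/ml, an hour at 37°C) before staining, alongside a buffer-only incubation. Treat another with DNase (about 0.12 U/µl, also an hour at 37°C), confirming digestion by loss of DAPI. The dye is RNA-selective in human cells, but much of its signal in fixed Plasmodium falciparum appears to come from nuclear DNA. Toxoplasma is far less AT-rich and may not share the problem, so check. Signal lost with RNase but spared by DNase is RNA-dependent, while competition with 10 to 20 µM pyridostatin would support quadruplex binding. The host cells are a handy positive control: if they're dark too, suspect the staining or the leftover dye.

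Use a 63x oil objective, excite at 561 nm and collect roughly 600 to 700 nm, scanning sequentially. Avoid red or far-red secondaries. Take stacks at about 0.3 µm steps with fixed, unsaturated settings, choosing vacuoles in the antibody channel.

In Fiji, fill the parasite outlines, shrink them slightly to exclude host signal, and measure the mean across those slices, subtracting the no-dye parasite value. If the parasite nuclei show DNase-sensitive signal, mask them out using DAPI and report the cytoplasmic mean. Record parasites per vacuole too, as total intensity would mostly report whether there are four or eight. Aim for 30 to 50 vacuoles per condition, and eventually three independent infections.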